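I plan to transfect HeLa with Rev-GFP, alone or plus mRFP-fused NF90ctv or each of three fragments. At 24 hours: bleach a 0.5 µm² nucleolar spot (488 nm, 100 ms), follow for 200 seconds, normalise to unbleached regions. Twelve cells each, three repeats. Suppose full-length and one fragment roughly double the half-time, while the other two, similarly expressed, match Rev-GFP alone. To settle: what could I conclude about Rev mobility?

The first thing I would ask is whether mRFP itself, or the burden of expressing a second protein, could slow Rev-GFP, since your baseline cells have neither. To explain the result, that effect would have to double the half-time with two constructs while doing nothing with two others carrying the same tag at similar levels. Your inactive fragments therefore already provide the control, and monomeric RFP has little tendency to crosslink its partners. A quick look at the red images will tell you whether those fragments reach Rev's compartment, which matters for mapping the active region, but a tag artefact is unlikely.

The other consideration is what the half-time measures. A freely diffusing protein of this size would refill such a small spot in well under a second, whereas Rev oligomerises and binds nucleolar components. Recovery over seconds or longer therefore mainly reflects binding and exchange within the nucleolus. Some free protein will move during the 100 ms bleach, but that is common to all conditions and is very unlikely to create a twofold difference in the slow recovery. Provided the curves level off within 200 seconds, the comparison is sound.

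You could conclude that NF90ctv reduces Rev-GFP mobility in HeLa nucleoli, roughly doubling its recovery time, and that the active fragment is sufficient to reproduce the effect. The other two fragments are not sufficient as expressed. The likeliest interpretation is longer retention of Rev in nucleolar complexes. Report the mobile fraction alongside the half-time, to distinguish slower exchange from an added immobile pool. FRAP alone would not establish whether NF90ctv binds Rev directly or acts through RNA or another partner, nor whether Rev-dependent export changes, but the mobility conclusion stands as designed.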